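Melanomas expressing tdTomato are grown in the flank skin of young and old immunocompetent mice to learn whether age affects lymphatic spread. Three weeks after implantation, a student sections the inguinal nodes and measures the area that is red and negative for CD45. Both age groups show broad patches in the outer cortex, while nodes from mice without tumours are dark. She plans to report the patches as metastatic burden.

**1. Must these patches be melanoma?**

No. Follicular dendritic cells also lack CD45, and they retain tumour-derived tdTomato without metastasis. Tumour-free controls contain no reporter, so they cannot expose this.

**2. How should she distinguish them?**

She should outline follicles with IgD, remove signal following CD21/35-bright networks, and measure only whole, nucleated, reporter-filled cells negative for both. The evidence comes from mammary carcinoma, so this overlay also checks whether melanoma behaves likewise.

**3. When should she collect nodes?**

She should collect at equal primary sizes, because age could alter growth as well as spread.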